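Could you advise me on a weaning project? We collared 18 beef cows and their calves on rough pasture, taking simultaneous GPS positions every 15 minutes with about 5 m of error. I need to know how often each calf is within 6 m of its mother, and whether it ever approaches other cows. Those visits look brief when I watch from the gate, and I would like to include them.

GPS fixes contain error, so a fitted track usually passes beside them. Fitting mother and calf separately can therefore separate them for many minutes running.

Fit continuous-time movement models and predict each minute to find the brief visits. Score each quarter hour once if any minute falls within 6 m, then subtract the raw daily rate from the predicted one for every pair. Even with that generous scoring, mothers and calves may lose more contacts than they gain. Wherever the difference is negative, present both rates before drawing conclusions about weaning.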